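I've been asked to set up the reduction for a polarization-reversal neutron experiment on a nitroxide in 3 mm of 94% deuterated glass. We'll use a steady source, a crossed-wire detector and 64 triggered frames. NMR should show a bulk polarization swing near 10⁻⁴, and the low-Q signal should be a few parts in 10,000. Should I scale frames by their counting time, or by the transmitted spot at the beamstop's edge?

The spot is tempting because it has passed through the sample. Yet it would be a reference read by the same device, on the same clock, as my data. If a device's response repeats with that clock, no amount of summing removes the pattern, and dividing by one affected region writes it into all the others.

How much real variation could the spot contain? For this glass, ΔT/T is about 0.1ΔP, so I expect 10⁻⁵. Multiwire pixels can swing by about 7 × 10⁻⁴ on their own, probably because of the readout. If ours do, I would be correcting a negligible transmission change by inserting a false signal larger than the real one, with a sign I don't yet know.

I'll use counting time, but that leaves part of the problem. The detector's modulation changes phase between rows, so it largely cancels under even illumination. A bright spot defeats that cancellation and feeds it along the wires into low Q, where mean subtraction won't touch it. I'll therefore minimize the spot and request matched solvent with identical microwave cycling, trigger, frames, geometry and beamstop, counted to similar precision. From the sample's departures from its cycle mean, I'll subtract the solvent's, frame by frame at each Q.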